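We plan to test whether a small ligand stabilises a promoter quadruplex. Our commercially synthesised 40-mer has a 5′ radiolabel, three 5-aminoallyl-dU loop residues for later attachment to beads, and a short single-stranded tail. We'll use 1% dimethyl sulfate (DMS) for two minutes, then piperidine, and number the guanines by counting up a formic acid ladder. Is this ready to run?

Nearly. You are sending a nonstandard component through reactive steps while assuming that it sits them out. Such steps can alter more than their advertised targets, and the resulting forms distort the readout. For example, cell lysate used simply to make a protein can also phosphorylate it, so that it later appears less degradable than it is.

The component to watch in your strand is the bead attachment residue. If it is cut, each extra ladder band will move your later assignments one purine toward the 3′ end. A loop band could also resemble a guanine that the ligand failed to protect.

In enzymatically prepared DNA, aminoallyl-dU gives cleavage bands with both formic acid and DMS after piperidine. The evidence is thin and the mechanism unknown, so treat the same behaviour in your synthetic strand as probable, and check it.

Provisionally assign the ladder to A, G and aminoallyl-dU, and the DMS lanes to G and aminoallyl-dU. Run a thymine version through both reactions, where those three bands should be missing. Include a piperidine-only lane, though a clean one won't exclude bands in treated lanes. Judge your ligand from the guanines alone.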